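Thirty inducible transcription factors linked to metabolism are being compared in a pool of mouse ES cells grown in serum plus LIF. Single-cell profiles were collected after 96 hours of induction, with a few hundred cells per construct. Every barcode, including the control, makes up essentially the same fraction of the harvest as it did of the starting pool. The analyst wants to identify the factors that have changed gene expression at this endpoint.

A line with net growth rate r expands as exp(r × t). Dividing by control growth gives relative representation exp(−Δr × t), where Δr is the line's growth deficit. Potent differentiation factors create such a deficit through slower division and death. Losing one doubling daily leaves an eighth by day 3, which justifies harvesting at 24 hours.

Here, all barcode fractions held steady, so Δr is approximately zero and the multiplier is one. Waiting has depleted no factor. The analyst should compare each factor's 96-hour profiles with controls in the ordinary way.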